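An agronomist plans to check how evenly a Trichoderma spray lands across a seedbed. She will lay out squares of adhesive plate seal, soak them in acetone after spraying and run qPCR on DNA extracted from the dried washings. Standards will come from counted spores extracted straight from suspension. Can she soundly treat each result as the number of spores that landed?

If N spores land and recovery relative to the standards is r, the assay reports M = rN. Her plan assumes that r is near one.

For other moulds on PCR film, limited data show that solvent release can take r to zero, for unknown reasons, whereas bead-beating the film can keep it near one. Her soak risks that loss, and beating can fail on other adhesives, even intact ones.

She should therefore dry 10,000 spores onto triplicate squares, beat them directly and calculate r = M/10,000. If r is within about twofold of one, at spray loads too, she should adopt direct beating.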